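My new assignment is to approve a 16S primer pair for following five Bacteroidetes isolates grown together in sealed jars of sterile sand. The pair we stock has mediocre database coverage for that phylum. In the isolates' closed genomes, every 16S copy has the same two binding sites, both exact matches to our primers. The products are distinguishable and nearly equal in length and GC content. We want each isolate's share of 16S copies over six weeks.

Does that mediocre coverage figure call for a primer comparison? It would concern me in field soil, where unknown lineages carry different mismatches and compete in one reaction. There, a group's read share depends on how it amplifies relative to everything else, and a predicted shortfall can turn out to be an excess. I would need group-specific qPCR to learn which way things had gone.

In these jars, though, I know every template, and each offers the same perfectly matched sites. No isolate can gain or lose through a difference in mismatches. The database entries that drag the coverage down belong to organisms we never added. Weighted scores and plain counts would both show no penalty, so comparing them would tell me nothing.

I'll approve the stocked pair on the strength of the sequence check. We'll sequence replicate jars with our normal extraction blanks and no-template controls, assign reads to the five genomes, and divide each isolate's count by the total assigned. I'll label the results as shares of 16S copies.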